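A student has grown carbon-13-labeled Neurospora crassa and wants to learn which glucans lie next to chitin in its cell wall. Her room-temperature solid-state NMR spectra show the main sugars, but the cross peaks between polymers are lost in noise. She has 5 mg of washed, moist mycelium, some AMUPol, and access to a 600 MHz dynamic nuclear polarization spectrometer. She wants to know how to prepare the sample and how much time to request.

Start with the signal's origin. Microwaves transfer polarization from the radical's electrons to nearby protons, and spin diffusion carries it only a short distance before relaxation erases it. Wall carbons therefore gain signal only if radical lies close by. Dense, partly hydrophobic walls probably exclude it, so stirring for any length of time can leave ε = I(microwaves on)/I(microwaves off) near 1.

After N scans, signal grows as εN and noise as √N. The time needed for a given signal-to-noise ratio thus scales as 1/ε². Forfeiting an enhancement of roughly 30 costs roughly 900-fold in time, which makes radical access the priority.

Supply that access mechanically. Grind the 5 mg for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Pack a sapphire rotor and cool it to about 100 K.

Since solvent can polarize without the wall, measure ε on the anomeric peaks at 99–105 ppm. Evidence across fungi is thin, so base the time request on that measured value.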